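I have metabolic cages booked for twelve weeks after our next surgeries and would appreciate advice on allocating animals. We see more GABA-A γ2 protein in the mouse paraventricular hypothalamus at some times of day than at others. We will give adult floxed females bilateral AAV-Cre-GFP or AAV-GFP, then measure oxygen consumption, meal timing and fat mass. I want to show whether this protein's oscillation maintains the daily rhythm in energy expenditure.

Most people would patch a few green cells at four weeks, confirm disinhibition and send everyone else to the cages. However, those neurons can die by weeks eight to twelve, and patching samples only survivors. The resulting lesion would produce the fat, arrhythmic mice you might take as confirmation.

Allocate animals first to histology at four, eight and twelve weeks, including wild types given the same Cre virus. Use cleaved caspase-3 and a neuronal count independent of GFP. Add early cage sessions to see whether metabolism changes before degeneration. Nobody should assume the timing is exact, since the evidence is mostly qualitative.

Give your twelve-week booking to a replacement group and its controls. Breed floxed mice carrying a Cre-activated constitutive γ2 copy and inject them as adults, because developmental replacement can conceal the effect. Require steady, roughly normal protein at four clock times, retained inhibitory currents with no day–night difference, and intact neurons at the end. That group loses the oscillation while keeping the inhibition, which is the comparison your question requires.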